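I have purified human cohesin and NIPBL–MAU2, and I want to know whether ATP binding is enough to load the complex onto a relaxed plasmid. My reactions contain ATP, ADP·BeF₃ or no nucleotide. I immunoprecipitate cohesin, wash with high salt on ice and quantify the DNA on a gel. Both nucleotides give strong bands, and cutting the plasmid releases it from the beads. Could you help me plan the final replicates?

Add a long, warm, high-salt incubation before counting any DNA as loaded. Without hydrolysis, cohesin and its loader can stall in a gripping intermediate, with DNA enclosed between the loader and Smc3 but not yet in the main ring. This enclosure survives cold salt and lets cut DNA slide out, so it passes both of your tests. It could explain your entire analog band.

1. Save an input sample. Stop each reaction in cold buffer with 750 mM NaCl and capture cohesin at 4°C. Leave out nucleotide and analog from now on.
2. Wash cold, once with 750 mM NaCl and three times with 500 mM.
3. Divide the beads equally in 500–750 mM NaCl. Hold one half at 32°C for 60 minutes and the other on ice, treating all reactions alike. Warming removes the intermediate, while fully loaded cohesin largely keeps its DNA.
4. Save the supernatants, wash again in cold high salt, rinse in about 100 mM NaCl and elute.
5. Calculate completed loading as 2 × DNA in the warmed half ÷ total input, and compare it with the no-nucleotide value. Report the iced half separately as total salt-resistant entrapment. The difference includes both intermediate and any loaded complexes lost on warming.
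6. Confirm that cohesin stays on the beads, that released plasmid is intact and that linearization frees the DNA that survived warming.

These conditions come from fission yeast proteins, so calibrate them for your human complex before running replicates. Take a time course and choose a duration at which the analog signal has leveled off while the ATP signal remains. If the analog signal falls to background and the ATP signal persists, the analog supported enclosure without completed loading.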